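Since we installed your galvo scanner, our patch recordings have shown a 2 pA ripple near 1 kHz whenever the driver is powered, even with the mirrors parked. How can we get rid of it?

The likeliest cause is a ground loop between the scanner driver and your recording system. The servos remain active when the mirrors are parked, so parking does not remove the noise source.

Put a model cell on the headstage and watch the power spectrum while changing one thing at a time. With the driver off, disconnect its command cable, terminate the input as the manual recommends, and power up again. If the ripple disappears, use a differential command connection or an isolation amplifier. Also run the driver and amplifier from the same outlet and bring rig grounds to one point. Never disconnect protective earth.

If the ripple changes when you move the motor cables, it is radiated pickup. Move the driver and supply outside the Faraday cage, route their cables away from the headstage, and shorten the bath ground lead. Electrically isolating the scan head from the microscope can help too, provided it keeps its heat sinking. If the supply is a switching type, try a suitably rated linear one.

An audible whine, or the same frequency on the position output, points to servo oscillation, which needs retuning by us. Ripple seen only with a real pipette suggests vibration or pickup through the bath.

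Meanwhile, averaging will reduce ripple that is not locked to your sweeps. Avoid a notch filter, which can distort fast EPSCs.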